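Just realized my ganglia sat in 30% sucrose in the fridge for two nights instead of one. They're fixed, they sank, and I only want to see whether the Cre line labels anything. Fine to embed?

Yes, go ahead and embed. Two nights in 30% sucrose at 4°C is routine for fixed ganglia and won't hurt your chances of seeing the reporter.

Blot off the excess sucrose, let them sit in OCT for 15 to 30 minutes so they section cleanly with the block, then freeze on dry ice. Keep them out of bright light if the reporter is fluorescent, and store the blocks sealed at -80°C.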